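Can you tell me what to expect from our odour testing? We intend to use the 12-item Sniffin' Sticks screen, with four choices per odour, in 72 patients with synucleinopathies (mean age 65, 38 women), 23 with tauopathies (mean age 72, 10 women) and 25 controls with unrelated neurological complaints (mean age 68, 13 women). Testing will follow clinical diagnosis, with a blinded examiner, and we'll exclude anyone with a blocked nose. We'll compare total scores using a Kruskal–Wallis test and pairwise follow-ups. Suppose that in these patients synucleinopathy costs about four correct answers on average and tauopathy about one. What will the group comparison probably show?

I'll start by putting rough numbers on the scale. Controls in their late sixties might average about 10 out of 12, which would put the tauopathy group near 9 and the synucleinopathy group near 6. Guessing gives 3, so there is room for the larger deficit to show.

What else differs between these groups? The tauopathy patients are four years older than the controls and seven years older than the synucleinopathy patients, and smell declines with age. They also include slightly fewer women, who tend to score a little better. I would roughly allow a few tenths of a point, perhaps half a point across the widest age gap. That won't cancel, but it is far short of a three- or four-point difference and works against finding the synucleinopathy deficit. It could modestly inflate the one-point tauopathy difference, so I would check that comparison with age adjustment.

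I also wonder whether neurological controls smell as well as healthy people. Some may not, but they would need to lose several points on average to hide the main effect, which is unlikely with unrelated complaints.

Then there is precision. Assuming a standard deviation of roughly 2 to 2.5 points, comparisons with the 72-patient group have standard errors of about 0.5 to 0.6, so gaps of three and four should be easy to detect. Tauopathy against controls has a standard error of about 0.6 to 0.7, leaving a one-point gap at only around one and a half standard errors.

I expect a clearly significant Kruskal–Wallis result, probably p below 0.001, with the synucleinopathy group scoring lower than both other groups. The tauopathy group will probably score slightly below controls without reaching significance after pairwise correction. That would reflect limited power for a small deficit and would not establish normal smell in tauopathy.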